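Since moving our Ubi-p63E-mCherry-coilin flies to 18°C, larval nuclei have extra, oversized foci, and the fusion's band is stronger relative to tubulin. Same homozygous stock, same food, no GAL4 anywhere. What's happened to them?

Most likely they are accumulating more fusion protein at 18°C, and the excess is forming the foci. Proteins expressed directly from Ubi-p63E can be more abundant at 18°C than at 25°C, the opposite of what you'd expect with GAL4/UAS. That may not hold for every construct, but your stronger band fits. Coilin self-associates, so a modest rise can give larger and extra bodies. The extra protein could come from more transcription or translation, or from better folding or slower turnover of the fusion in the cold. Cold may also favour condensation directly, but that alone wouldn't explain the stronger band.

To separate these, split one egg collection between 18 and 25°C and compare wandering third instars, matching stage because development takes about twice as long at 18°C. Run mCherry qPCR with two reference genes, and repeat the western against total protein in case tubulin has changed, with a twofold dilution series to size the increase. More RNA points to the promoter or insertion site, while more protein with unchanged RNA points to translation or turnover. Staining wild-type larvae for coilin will show whether native Cajal bodies change too.

The practical fix is to rear experimental animals and controls at 25°C from egg laying, and I'd expect the next generation to look as they used to. If you need 18°C, outcross to get one copy, and fall back on a native-promoter construct or antibody staining if the foci persist. Meanwhile, don't score them as Cajal bodies without a second marker, such as U85 scaRNA.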